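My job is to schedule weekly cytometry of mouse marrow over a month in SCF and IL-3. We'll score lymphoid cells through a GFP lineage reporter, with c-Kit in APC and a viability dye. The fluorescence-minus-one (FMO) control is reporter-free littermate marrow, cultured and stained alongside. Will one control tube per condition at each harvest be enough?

Rising autofluorescence is the natural concern, but the control cells age with the samples. More interesting is a baseline that lacks the label entirely, since added material can have effects unrelated to its specificity. Empty lipid disks, for instance, expand blood progenitors, so a buffer comparison flatters their cargo.

In old IL-3 cultures, mast cells bind lineage antibodies nonspecifically, creating dim false positives above an FMO gate. That requires an antibody present in the sample and missing from the control. My lineage signal is made inside the cells, and the only antibody, against c-Kit, goes into both tubes. Nothing is omitted that could stick.

So one control tube per condition per harvest will do. I'll book four weekly sessions, stain reporter and littermate cultures together, and set each week's GFP boundary on that week's FMO, with no isotype tube or heparin step.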